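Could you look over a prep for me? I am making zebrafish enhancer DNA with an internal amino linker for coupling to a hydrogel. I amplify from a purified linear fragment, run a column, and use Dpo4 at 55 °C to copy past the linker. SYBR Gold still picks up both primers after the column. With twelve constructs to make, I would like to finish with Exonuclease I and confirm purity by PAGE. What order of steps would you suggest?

Since your primers are visible, put each reaction over another column straight from 55 °C. Otherwise Dpo4 and dNTPs remain during digestion and can convert briefly paired primers into nuclease-resistant dimers.

Make the eluate 1X in ThermoPol, and digest with Thermolabile Exonuclease I (0.5 µl per 100 µl) at 37 °C for 4 minutes. Chill, inactivate for 1 minute at 80 °C, and repurify.

This advice rests on limited observations, and your primer pairs may differ, so check all twelve for new short bands by running samples from before and after digestion.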